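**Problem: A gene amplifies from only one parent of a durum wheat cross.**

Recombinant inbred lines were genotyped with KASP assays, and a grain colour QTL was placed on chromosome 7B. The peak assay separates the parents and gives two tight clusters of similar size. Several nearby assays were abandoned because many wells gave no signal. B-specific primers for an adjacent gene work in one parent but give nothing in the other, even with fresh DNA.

Check whether that parent has the B copy before redesigning primers. In an allopolyploid, a marker can segregate 1:1 inside a lost segment, apparently by reading the homoeologue, although this mechanism is inferred. Arrange the abandoned assays by physical position, and look for neighbours failing in that parent and the same half of the lines. Then amplify both parents with primers that bind 7A and 7B and span bases distinguishing them. Sanger sequence the products. Double peaks at those bases indicate both copies, while A-only peaks suggest loss of B, however tidy the KASP clusters look.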